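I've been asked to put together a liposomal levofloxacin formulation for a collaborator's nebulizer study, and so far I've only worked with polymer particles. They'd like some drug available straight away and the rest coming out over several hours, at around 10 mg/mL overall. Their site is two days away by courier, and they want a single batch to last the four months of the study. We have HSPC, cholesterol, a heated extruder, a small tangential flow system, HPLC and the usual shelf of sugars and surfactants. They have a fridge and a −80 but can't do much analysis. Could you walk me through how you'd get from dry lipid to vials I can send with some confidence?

I'd load preformed liposomes using an ammonium sulfate gradient, leave some drug outside for immediate availability, and ship refrigerated, since freezing risks fusion and leakage.

Dissolve HSPC and cholesterol (70:30 by weight) in chloroform, dry thoroughly, and hydrate at 50 mg/mL in 300 mM ammonium sulfate at 65°C. Extrude at that temperature through 200 nm, then 100 nm membranes, about ten passes each. Cool and diafiltrate against eight to ten volumes of histidine saline, pH 6.

Add levofloxacin at about 0.2 mg per mg lipid and hold at 55 to 60°C for 30 minutes. Pilot this first, as levofloxacin may load and stay in less well than ciprofloxacin. Measure free drug by centrifugal ultrafiltration and total drug after dissolving in methanol, both by HPLC. Concentrate and add free drug to reach 10 mg/mL, perhaps 30% free initially. Filter at 0.2 µm into sterile amber vials.

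Before shipping, check size, pH, osmolality, sterility, endotoxin and release at 37°C. Measure free drug after their actual nebulizer too, because nebulization causes leakage. If release is too slow, try a little polysorbate 20.

Gather a month of stability data first, ship with a temperature logger, and test retained vials monthly. If leakage is excessive, supply concentrated empty liposomes and drug separately for a validated warm loading step on site.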